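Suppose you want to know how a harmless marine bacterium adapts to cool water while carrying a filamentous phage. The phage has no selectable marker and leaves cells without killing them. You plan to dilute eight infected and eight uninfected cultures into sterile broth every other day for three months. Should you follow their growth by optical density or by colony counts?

Take optical density for convenience, but pair it with a direct phage test, because neither measurement tells you whether the infection is still there. In E. coli passaged without fresh hosts, unmarked M13 can disappear from most populations, while the bacteria evolve faster growth on their own. For our marine pair, that is a risk to check.

So freeze samples at the start and regularly afterwards, controls included. Each time, spot dilutions of cell-free filtrate on a soft agar lawn of the uninfected ancestor, beside filtrate from the starting population. Follow blank spots with PCR for phage genes.

What if titres fall? Challenge PCR-negative colonies with the original phage. If they are susceptible, restart from phage-positive stock, with and without about 1% uninfected ancestor at each transfer, and treat the controls alike. That addition maintains M13, though here it is only the first thing to try, and it adds gene flow and horizontal transmission. If the colonies are resistant, consider a selectable phage marker. As long as titres hold, keep your transfers as planned.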